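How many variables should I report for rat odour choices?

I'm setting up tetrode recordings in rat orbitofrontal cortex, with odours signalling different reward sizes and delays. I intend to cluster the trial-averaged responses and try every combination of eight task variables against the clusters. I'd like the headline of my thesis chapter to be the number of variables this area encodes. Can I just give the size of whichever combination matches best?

Best answer: Test that rule before building a chapter on it. The natural matching score is adjusted mutual information (AMI) between cluster labels and nearest-variable labels. In macaque orbitofrontal cortex just after juice delivery, its maximum picks roughly half as many variables as regression, and different ones, once two-cluster solutions are excluded. The procedures aren't like-for-like and the real number is unknown. Your rats may behave differently, so check.

Generate artificial responses from variables you choose, matching your trial types, correlations, noise and session variability. Run them through both the AMI search and a regression that adds variables while each explains at least another 5% of responses. If AMI finds fewer than you planted, try regression's count first. If it finds the right number, a low peak in your rats deserves serious attention, and you should compare both methods in the same window.

AMI is still useful for ranking equally sized subsets. Show the winner at each size, mark the peak, and choose your headline number after the simulation.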